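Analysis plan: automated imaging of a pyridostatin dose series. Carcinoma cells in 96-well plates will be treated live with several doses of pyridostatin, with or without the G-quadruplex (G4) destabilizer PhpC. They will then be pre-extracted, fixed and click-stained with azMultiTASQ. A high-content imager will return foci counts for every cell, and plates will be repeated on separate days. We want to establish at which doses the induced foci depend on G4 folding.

The usual analysis compares each pyridostatin dose with and without PhpC, but this assumes that both series start from the same baseline. With this staining, PhpC alone can raise counts, by roughly half in the nucleus and four- to fivefold in the cytoplasm. Combination wells could therefore match or exceed pyridostatin wells even when the response to pyridostatin is strongly suppressed. We will measure each response from its own baseline.

1. Every plate will carry vehicle (V) and PhpC-only (P) wells, plus ligand (L) and combination (PL) wells at each dose.
2. PhpC will be added at 20 µM one hour before pyridostatin, followed by four more hours of incubation. The series will include 2 µM. The lowest subtoxic dose that reliably raises counts will be primary, because PhpC binds weakly and may not oppose higher doses.
3. After pre-extraction and fixation, we will apply 20 µM probe for one hour and click on the dye.
4. Nuclear and cytoplasmic foci will be counted separately, with nucleoli excluded and thresholds fixed within each experiment. Faint cells will be outlined manually.
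5. Mean counts from each independent experiment will give R = (PL/P)/(L/V) for each dose and compartment. We will test log R against zero across experiments. Suppression requires L/V clearly above one and R below one. A nonsignificant difference between PL and P will not suffice.
6. Because a higher baseline shrinks ratios by itself, we will also require PL − P to be smaller than L − V and inspect images for crowding that saturates the count.
7. We will confirm with γH2AX in the same design, using around 10 µM pyridostatin if needed.

The rise with PhpC is unexplained, and the evidence for both it and the suppression is limited. We will report P/V separately to show what happens in our cells.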